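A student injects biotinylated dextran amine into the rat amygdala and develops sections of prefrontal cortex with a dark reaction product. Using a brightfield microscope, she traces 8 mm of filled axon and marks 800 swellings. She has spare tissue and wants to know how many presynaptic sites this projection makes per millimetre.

**1. What matters most before she converts her count?**

She should match optically scored axons to serial electron micrographs and inspect both swellings and shafts. This gives p, the fraction of swellings with synapses, and s, the fraction of presynaptic sites her optical scoring caught. Tracer reveals only shape, so a bulge around a mitochondrion gets counted while a synapse on a smooth stretch does not. Bouton density is p × N / (s × L), for N swellings along length L.

**2. Could she borrow a factor or keep only large swellings?**

Neither is safe. Large swellings are more often synaptic, but size is no guarantee. Published fractions are mixed, and it is unknown whether pathway or technique explains this, so she must check her own material.

**3. What can she report without electron microscopy?**

She can give a raw density of 100 varicosities per millimetre with a labelled sensitivity range. Assuming, for illustration, p from 0.6 to 0.95 and s from 0.7 to 1 gives about 60 to 136 sites per millimetre. The truth could therefore exceed her raw count.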